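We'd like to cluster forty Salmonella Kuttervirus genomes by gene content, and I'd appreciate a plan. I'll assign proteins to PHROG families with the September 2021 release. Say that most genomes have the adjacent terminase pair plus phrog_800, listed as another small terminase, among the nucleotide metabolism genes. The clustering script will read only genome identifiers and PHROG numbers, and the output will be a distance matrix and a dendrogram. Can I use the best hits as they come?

A hasty cleanup that deleted phrog_800 or merged it with the other small terminase would get your shared-family counts wrong. It is a separate family and should be counted as one.

Its terminase name is probably incorrect, and that matters when names are copied into annotations or used to say what a phage's genes do. Your script reads only family numbers. A protein's match to family 800 stays the same whatever the family is called, so your distances will too. You can use the best hits as they come.

Build the protein profiles with HHblits against UniRef30 and compare them with PHROG using HH-suite. Keep each best hit that has a probability of 80% or more and an E-value of 1e-4 or less, using the same settings for all forty genomes. Turn these into a presence and absence table. For each pair of genomes, calculate the Jaccard distance as one minus the number of shared families divided by the number found in either. Then cluster that matrix and draw the dendrogram, with phrog_800 included.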